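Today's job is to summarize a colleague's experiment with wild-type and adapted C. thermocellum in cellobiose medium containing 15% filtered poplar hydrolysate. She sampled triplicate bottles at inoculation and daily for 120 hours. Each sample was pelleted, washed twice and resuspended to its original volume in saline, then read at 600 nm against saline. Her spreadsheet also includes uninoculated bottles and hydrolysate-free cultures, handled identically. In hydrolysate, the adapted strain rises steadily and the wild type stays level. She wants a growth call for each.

A level trace in poplar hydrolysate makes me think about what was in the cuvette. Either strain can lighten this liquor. When whole culture is read against uninoculated medium, the lost color is subtracted from the turbidity gained, and modest growth can disappear. A negative call then needs the culture's own supernatant as a blank, or another measure of biomass.

But she read washed cells in saline. The liquor was poured off before measurement, so its fading cannot have offset anything. Saline is the right blank, and I can analyze these as ordinary growth curves.

1. I will check that both strains grew without hydrolysate, so that a failed inoculum is not mistaken for inhibition.
2. I will look at the processed uninoculated samples. They should stay near zero, showing that the medium alone did not contribute precipitate to the pellets.
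3. I will multiply by any dilution factors and subtract each bottle's time-zero value from its later values.
4. I will plot the individual bottles, along with the mean and spread for each strain.
5. I will score growth wherever the increase exceeds replicate noise.
6. I will state the hydrolysate concentration and observation period with each call. Inhibited cultures can lag for longer than this experiment ran, so the conclusion stops at the last sample.

Provided the routine controls are in order and the rise clears the noise, I will write that the adapted strain grew in 15% hydrolysate and that the wild type showed no detectable growth within 120 hours. I have no reason to request supernatant readings or another run. Her spreadsheet already contains what I need.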